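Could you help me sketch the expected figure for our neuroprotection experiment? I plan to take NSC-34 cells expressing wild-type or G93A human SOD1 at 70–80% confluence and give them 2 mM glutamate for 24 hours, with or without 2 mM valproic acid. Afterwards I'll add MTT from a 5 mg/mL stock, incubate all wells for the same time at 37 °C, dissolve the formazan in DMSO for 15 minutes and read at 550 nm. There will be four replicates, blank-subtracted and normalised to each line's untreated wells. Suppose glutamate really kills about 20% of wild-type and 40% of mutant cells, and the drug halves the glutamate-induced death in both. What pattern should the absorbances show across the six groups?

MTT absorbance reflects the number of living cells multiplied by the amount of dye each reduces. If reduction per cell stays similar, the signal follows survival, so halving death changes losses of 20% and 40% to 10% and 20%.

Valproic acid could disturb that relationship, since at 2 mM it inhibits histone deacetylases and can alter growth and metabolism. It would have to lower the signal by about 11% to erase the wild-type rescue and by 25% to erase the mutant rescue. A small shift is plausible, but the exposure lasts only a day, and cultures starting at 70–80% confluence have limited growth left to inhibit. Some narrowing of the wild-type difference is therefore likelier than a changed pattern. Valproate neither absorbs at 550 nm nor appreciably reduces MTT itself. Without any protection, the drug bars should sit at or slightly below the glutamate bars, and mimicking the mutant rescue would require an unlikely one-third rise in reduction per cell. Valproate-only wells would measure any such shift.

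The figure should show a dip and partial recovery in each line. For untreated, glutamate and glutamate plus valproate, the expected values are roughly 100%, 80% and 90% in wild-type cells, and 100%, 60% and 80% in G93A cells. Both untreated bars equal 100% by construction, even if their raw absorbances differ. The mutant shows the deeper fall and the larger absolute rebound, about 20 points against 10, although the proportional protection is identical.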